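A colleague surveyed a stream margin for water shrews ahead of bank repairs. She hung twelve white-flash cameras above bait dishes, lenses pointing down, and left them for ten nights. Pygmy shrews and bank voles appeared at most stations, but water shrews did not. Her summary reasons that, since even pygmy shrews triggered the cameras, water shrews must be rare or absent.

That conclusion needs evidence that water shrews approach these stations. Cameras like hers can record tiny neighbours while largely missing a resident, as with Julia Creek dunnarts, which box traps can detect roughly ten times as often per night. Findings elsewhere are mixed, so she should test her setup on occupied streams.

Dividing independent water shrew events there by working camera-nights gives p. Her chance of any detection was then P = 1 − (1 − p)^120. She should report P and, if it is low, replace "rare or absent" with "inconclusive" and recommend a more effective method.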